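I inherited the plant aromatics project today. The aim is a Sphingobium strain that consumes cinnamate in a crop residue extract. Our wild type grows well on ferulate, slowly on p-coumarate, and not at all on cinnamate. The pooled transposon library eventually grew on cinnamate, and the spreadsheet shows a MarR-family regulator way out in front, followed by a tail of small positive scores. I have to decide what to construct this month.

I should delete the leading repressor and its best-supported partner, both separately and together, in the first round. The double goes ahead whatever the singles do.

Why not trust the leader? Fitness is about log2(final abundance/initial abundance), centered on a typical gene, and here the typical mutant just sat there. Even a crawl could win that race. Each mutant also has only one disruption, so a second repressor guarding another stretch of the pathway could look unimpressive. Its deletion might give no growth alone and still be needed.

First I need comparison screens, with ferulate, p-coumarate, and a glucose control run beside cinnamate. From the cinnamate data I'll pull every regulator with fitness over 1 and a t-score over 4. Any that rises sharply on a related aromatic while staying flat on glucose goes to the front.

Next I'll read the surrounding operons and look up what homologs regulate. A regulator scoring positively next to catabolic genes scoring negatively in that condition is probably their repressor. Ideally my pair would cover different jobs, perhaps activation of the acid and later oxidation. I'll trace the route from the ferulate and p-coumarate data, because the takeover on cinnamate may have flattened the enzyme scores.

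Then I'll make the three in-frame deletion strains and shelve hits with nothing else behind them. All three get replicated curves against the wild type on each aromatic, judged by lag, rate, and final density. I must check whether gaining cinnamate costs growth on the others. Finally, I'll follow each compound's disappearance from the extract. That cannot replace testing cinnamate alone, since ferulate might induce the necessary enzymes.

None of this helps if an enzyme is missing. The precedent is also slim, with no confirmed mechanism, so it warrants only two extra strains. If a single equals the double, I'll take the single.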